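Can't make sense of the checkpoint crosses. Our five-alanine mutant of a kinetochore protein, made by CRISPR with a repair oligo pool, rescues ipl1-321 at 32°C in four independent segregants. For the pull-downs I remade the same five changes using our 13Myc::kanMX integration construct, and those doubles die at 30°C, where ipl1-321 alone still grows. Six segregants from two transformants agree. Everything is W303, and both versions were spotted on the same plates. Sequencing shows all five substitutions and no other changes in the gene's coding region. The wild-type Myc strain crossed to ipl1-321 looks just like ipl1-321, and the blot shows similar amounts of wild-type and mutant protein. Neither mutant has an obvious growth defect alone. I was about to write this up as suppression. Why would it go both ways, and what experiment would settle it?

My best bet is that the 13Myc tag and the five alanines interact. Each may be tolerated alone, but together they could weaken the protein enough to make things worse when Ipl1 is compromised. A mild loss of kinetochore attachment strength can rescue ipl1, while a larger defect can be lethal with it. Your wild-type Myc control shows only that the tag is harmless on the wild-type protein, and similar abundance does not establish similar function. The cassette also displaces the native 3' UTR, so both tagged proteins could differ in level from the untagged one.

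The other serious possibility is that the rescue comes from something else in the CRISPR strain, such as a linked noncoding change, a second mutation or an extra chromosome. Four segregants from one edited clone are not four independent edits. A stray mutation behind the lethality is less likely, with two transformants agreeing.

To settle it, swap the tag status in both directions. Add 13Myc to the existing CRISPR allele with a cassette that leaves the substitutions alone, and scarlessly restore the native end in the Myc mutant. Cross two isolates of each to ipl1-321, germinate at 23°C, and spot at 23, 28, 30, 32 and 34°C beside the original doubles, ipl1-321 alone and the wild-type Myc double. If tagging turns rescue into lethality and untagging gives rescue, the suppression is real and the tag causes the reversal. If the phenotypes stay with their original strains, revert the alanines in the CRISPR strain. Rescue that persists is background, and I would sequence that genome and check chromosome coverage.

Meanwhile, genotype and spot the ipl1-321 siblings from your CRISPR cross that lack the alanines. Rescue in any of them quickly exposes a separate suppressor. Confirm that the four rescued segregants really carry ipl1-321, too.

Hold the write-up and the Myc pull-downs until then. If the tag is responsible, try a small tag at the other terminus or pull down through a partner, checking first that the rescue survives.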